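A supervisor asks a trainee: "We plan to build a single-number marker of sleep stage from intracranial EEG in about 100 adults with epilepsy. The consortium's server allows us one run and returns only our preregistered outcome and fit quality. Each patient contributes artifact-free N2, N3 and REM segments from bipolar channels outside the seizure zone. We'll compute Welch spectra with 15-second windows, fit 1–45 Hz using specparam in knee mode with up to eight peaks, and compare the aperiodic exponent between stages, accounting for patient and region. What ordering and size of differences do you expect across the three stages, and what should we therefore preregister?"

Our first instinct is that N3 will be steepest, N2 intermediate and REM flattest, since slow waves pile up power at low frequencies. But that describes the overall tilt of the spectrum. In knee mode, the exponent describes the falloff above the bend, and a separate parameter absorbs where the bend sits.

Let's see how much that matters. We hold the exponent at 3 and put the knee at 2 Hz, so power falls about four decades between 1 and 45 Hz, an average slope of 2.4. Moving the knee to 10 Hz gives about two decades, a slope of 1.2. We have halved the tilt without changing our proposed outcome at all. Those knees are illustrative, but a shift of several hertz is plausible as the slow fluctuations of N3 give way to the faster activity of REM. A 10 Hz knee also leaves only two-thirds of a decade for estimating the exponent, and fitted knee and exponent tend to rise together. The stage differences could shrink to little or even reverse.

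Would anything else matter as much? Fifteen-second windows give ample resolution, eight peaks should accommodate spindles and other rhythms, and channel selection limits epileptic contamination. With 100 patients as their own controls, we can detect about 0.3 standard deviations of the paired difference. None of this recovers an effect absorbed by the knee. The server could return excellent fits and a null result, and we would never see the parameter that moved.

We could register knee frequency itself, but in N3 it may fall near or below our 1 Hz limit and become poorly determined. A straight-line fit will be worse, yet it captures the tilt whichever parameter changes, which suits a single-number marker.

The knee-mode exponent carries too much risk of wasting our only run. We should preregister the fixed-mode 1–45 Hz exponent, described as overall spectral slope, predicting N3 > N2 > REM. Our rough guess is 0.5 to 1 between N3 and REM, with N2 nearer N3, so we should test the ordering without committing to those sizes.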